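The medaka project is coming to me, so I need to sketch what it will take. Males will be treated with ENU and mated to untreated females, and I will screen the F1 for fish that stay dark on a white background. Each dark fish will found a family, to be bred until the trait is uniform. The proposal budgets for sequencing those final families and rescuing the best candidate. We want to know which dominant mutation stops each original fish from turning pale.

The timing of the sequencing is what I most need to change. A dark F1 does not prove that one dominant allele is at work. In C. elegans, certain recessive mutations in two different genes give a phenotype when both are heterozygous. If one also suffices when homozygous, a line can keep the trait while losing the other mutation. That loss rests on a single worm isolate with closely linked mutations and a deduced founder genotype. For medaka I will treat it as an open possibility, since saving early DNA is cheap. Rescue of a final family would not tell me what its founder needed.

First, I will fin-clip every selected F1, freeze sperm from the earliest male carriers, and sequence the clips. New inherited mutations are heterozygous in these fish, so heterozygous calls must stay. I will keep them in later samples too, even from families that breed true.

Second, I will map the trait and recreate the leading allele by CRISPR in unmutagenized fish. I will score heterozygotes and homozygotes of the founder's sex under the original lighting and background. Dark heterozygotes would establish dominance. Darkness only in homozygotes would show that the allele is recessive, without naming a partner.

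Third, for a recessive allele, I will return to the founder's variants in the mapped regions. In worms one would knock down each candidate by RNAi in wild type. Here I would try CRISPR disruption and score color.

Fourth, I will compare double heterozygotes with each single heterozygote, maintaining any lethal allele in genotyped carriers.

Any family that reaches me already established gets crossed to wild type. If no verified heterozygotes stay dark, I will search its oldest material for a partner. If some do, the recreated allele will distinguish dominance from a partner still in the family.

I will rewrite the budget now to cover founder sequencing and a heterozygote test of each leading allele.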